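Lightly anchored, PFA-fixed mouse brain sections in a high-acrylamide, low-acrylate gel expand about twofold in pure water without visible cracks, with no protease or hot SDS step. With Airyscan imaging, that is enough to measure HaloTag-bound dyes at single synapses in cortex and hippocampus. Softening the tissue, as standard protocols do, adds a step that this recipe doesn't need.

The absence of cracks rests on inspection alone, and results differ between labs. In another recipe, with more acrylate, crosslinker and anchor, unsoftened mouse brain typically cracks or deforms in water and is expanded in PBS instead. The cause of the difference is unknown, so keep the recipe together and test it.

Skipping softening is meant to preserve protein-bound dye. Protease and heat reduce signal in some other systems, but neither that loss nor full retention without them is established for this gel.

This procedure works:

1. Anchor sections in 0.033 mg/ml acryloyl-X in PBS for 1 hour.
2. Shake them for 30 minutes on ice in PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO.
3. Polymerize in chambers at 37°C for 1 hour.
4. Trim the gel and wash three times, for 1 hour each, in pure water.
5. Flatten each section in a glass-bottom well under a coverslip held by silicone grease. If gels drift, precoat wells with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo.
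6. Image by Airyscan with a 40×/1.2 water objective and 57 × 57 × 230 nm voxels.

Before committing your samples, image a spare section before and after expansion, comparing landmark distances and looking for cracks and distortion. Twofold expansion dilutes dye about eightfold, so judge any signal loss from background-subtracted fluorescence summed through the same tissue volume, not from single voxels or planes.

Don't count on this recipe for other organs, fixation harsher than routine 4% PFA, or greater expansion. In some other protocols, tougher tissues and more highly expanded samples suffer damage even with some softening. If you measure shapes, validate nanoscale evenness separately.

If the spare section is damaged or distorted, hold the rest, review the recipe, fixation and thickness, and pilot any change. Weak signal is a reason to review labeling and imaging, not to soften. If the section is intact, evenly about twofold larger and bright enough to measure, expand the rest in water without softening.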